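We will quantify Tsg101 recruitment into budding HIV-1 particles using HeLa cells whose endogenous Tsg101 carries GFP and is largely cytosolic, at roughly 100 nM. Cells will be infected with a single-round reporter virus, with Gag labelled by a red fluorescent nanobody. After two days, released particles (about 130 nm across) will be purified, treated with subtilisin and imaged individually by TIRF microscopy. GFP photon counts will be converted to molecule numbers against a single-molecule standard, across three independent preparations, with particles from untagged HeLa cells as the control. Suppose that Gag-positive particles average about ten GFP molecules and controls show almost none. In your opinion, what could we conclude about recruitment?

You could conclude that Tsg101 is specifically concentrated into budding particles, with about ten tagged copies retained on average. Every bud traps some cytosol, so passive capture is worth estimating. A 130 nm sphere holds roughly 10⁻¹⁸ litres, which at 100 nM contains about 0.07 molecules. Ten copies is more than a hundred times that, so even a severalfold error in concentration would leave the conclusion intact. Subtilisin removes protein stuck to the outside, scoring Gag-positive particles ties the signal to virus, and the untagged control excludes autofluorescence and bleed-through from the red label. The count describes what remains in released particles, so more Tsg101 may visit the site during budding.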